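A well with no visible organoid is easily read as a well with no progenitor. Yet some mammary progenitors, grown singly in gel, make clones too small to see. Replating the apparently empty wells reveals them, and shows that counting by eye penalises populations that make small clones.

Mobile DNA elements called SVAs pose a similar problem. They sometimes carry neighbouring sequence to a new site, and analysts may accept only segments that are long and match one location. Real segments that are tiny, or shared with sibling insertions, go uncounted. In both cases, a rule suited to typical examples removes a whole class of real ones.

Consider a worked case.

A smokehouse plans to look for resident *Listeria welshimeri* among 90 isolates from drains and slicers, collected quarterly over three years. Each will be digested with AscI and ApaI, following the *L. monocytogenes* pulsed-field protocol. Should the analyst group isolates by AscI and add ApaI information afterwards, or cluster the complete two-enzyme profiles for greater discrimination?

The second option sets an entry requirement borrowed from another organism. When failure to meet a requirement is inherited, losses fall on entire lineages. An isolate lacking one pattern corresponds to the empty-looking well, and losing its lineage could make a colonised smokehouse appear free of residents. Here, however, no cutoff can be loosened, so the isolate must be identified by its other pattern.

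In *L. innocua*, whole clones, including dominant residents, can give good AscI patterns and no usable ApaI pattern. For *L. welshimeri* this is only a suspicion, so take the first option and check. Repeat each ApaI failure once from a fresh plug, beside a control known to cut. Tabulate failures by run and AscI type, since a strain property should follow the type across runs. If the control and that plug's AscI digest work but ApaI fails again, keep the isolate and record "ApaI non-typeable" in its pulsotype.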